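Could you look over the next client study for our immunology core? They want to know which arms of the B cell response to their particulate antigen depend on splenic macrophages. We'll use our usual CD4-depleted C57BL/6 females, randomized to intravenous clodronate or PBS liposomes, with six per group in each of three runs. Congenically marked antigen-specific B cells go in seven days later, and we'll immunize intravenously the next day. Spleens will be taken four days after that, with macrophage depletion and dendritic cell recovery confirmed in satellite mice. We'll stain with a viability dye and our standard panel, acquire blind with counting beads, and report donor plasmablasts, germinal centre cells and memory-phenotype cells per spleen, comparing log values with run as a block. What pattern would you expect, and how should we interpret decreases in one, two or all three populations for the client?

With CD4 cells depleted, I'd expect a mainly T-independent response dominated by plasmablasts at day four. These will probably fall after clodronate, since marginal zone macrophages help capture blood-borne particles, although that depends on the antigen. Germinal centre cells may be scarce even in controls, so an unchanged count near background would say little about macrophage dependence.

Several usual objections are already covered. The week's delay makes direct liposome toxicity to donor cells unlikely, the satellites address dendritic cell loss, and bead counts prevent one population's collapse from inflating the others. Randomization and blocking by run are sound.

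The remaining risk is that donor cells enter a spleen already altered by clodronate. If fewer settle or survive there, all three populations could fall even though each cell responds normally. The memory gate is especially vulnerable, because unstimulated donor cells are also CD38-positive and GL7-negative. Unless your panel separates them, fewer naive cells would look like lost memory, while failed activation could leave more naive cells and make memory look spared. Confirming macrophage depletion resolves neither possibility.

I would label the donor cells with a division dye, counting only divided cells as memory-phenotype, and give the same transfer to satellite mice from both liposome groups, counting their splenic donor cells at the time of immunization. If starting numbers match, tell the client that a decrease in one population suggests a selective requirement, two suggest a shared step or unequal sensitivity, and three suggest an early common requirement such as antigen capture. Selectivity should rest on differences between the fold changes, since one significant result beside a nonsignificant one does not establish it. If starting numbers are lower after clodronate, only decreases clearly beyond that shortfall support an effect on the response itself. Either way, the conclusion applies to early responses without CD4 help.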